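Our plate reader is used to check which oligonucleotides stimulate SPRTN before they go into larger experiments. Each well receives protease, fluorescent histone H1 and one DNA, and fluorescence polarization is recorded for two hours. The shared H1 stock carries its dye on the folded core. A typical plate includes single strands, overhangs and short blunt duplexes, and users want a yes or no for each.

Polarization falls when cleavage lets the dye tumble faster. Short blunt duplexes activate SPRTN mostly to release about 2 kDa from H1's C-terminus, so a core label may barely respond.

1. Label a cysteine at the C-terminal tip instead, so that the dye leaves with the peptide.
2. Remove unreacted dye, because it mimics small products.
3. Include no-DNA and no-enzyme wells, since binding also changes polarization.
4. Scan samples on a Tris-Tricine gel with its front retained, because flexible tails may give weak polarization changes. Count even the smallest product accumulating above controls as activation.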